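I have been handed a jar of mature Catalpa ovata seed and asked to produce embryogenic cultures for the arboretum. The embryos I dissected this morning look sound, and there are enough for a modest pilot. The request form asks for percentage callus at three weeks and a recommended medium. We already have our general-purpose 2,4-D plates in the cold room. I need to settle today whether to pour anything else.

I should also pour MS with 1.5 mg/L benzyladenine and 0.2 mg/L naphthaleneacetic acid. In the related C. bungei, that gives green callus from over half of mature embryo explants, whereas 2,4-D with scant cytokinin gives brown tissue that dies. I will therefore report each colour separately. I will keep green, compact pieces, pass them through cytokinin-rich DKW and return them to cytokinin-rich MS, since embryogenic tissue should appear only then. I cannot assume ovata behaves alike, so I will run both starting media and judge by eventual embryos.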